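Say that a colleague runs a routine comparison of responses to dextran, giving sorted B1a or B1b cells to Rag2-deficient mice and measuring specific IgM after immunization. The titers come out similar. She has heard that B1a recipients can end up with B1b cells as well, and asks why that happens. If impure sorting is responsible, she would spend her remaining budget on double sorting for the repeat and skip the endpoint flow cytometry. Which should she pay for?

The cause is unknown. A few contaminating B1b cells might outgrow the rest, or B1a cells might lose CD5. Double sorting would address only the first possibility, and mixing can occur after sorts more than 96% pure. She should pay for the cytometry.

Her first attempt shows that two preparations gave similar titers, but leaves open which cells produced them. Labs have had differing results on mixing, so she needs to find out whether it affects her dextran system.

In the repeat, she should keep some recipients unimmunized and lavage every mouse at the endpoint. She should separate the B1 gate by CD5 with an isotype control, multiply each subset's fraction of live cells by the live cell total, and compare the composition with the input.

Stable phenotypes would justify her group comparison. Mixed ones would prevent her from crediting either subset on titers or counts alone. Her first follow-up then would be to try adding a few congenically marked B1b cells to the B1a input to test for outgrowth. For now, she should book the cytometer.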